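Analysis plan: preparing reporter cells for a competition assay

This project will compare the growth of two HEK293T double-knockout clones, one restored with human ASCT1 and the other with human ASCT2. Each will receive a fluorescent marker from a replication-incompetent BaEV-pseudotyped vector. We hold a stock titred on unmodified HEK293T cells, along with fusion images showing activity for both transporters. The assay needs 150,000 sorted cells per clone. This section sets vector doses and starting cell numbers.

Doses will be determined separately for each clone. The stock titre chiefly measures ASCT2-mediated entry, and human ASCT1 alone can lower effective titre a thousandfold or more despite strong fusion. A shared dose with a safety margin would therefore leave the ASCT1 arm almost unlabelled. Because that estimate has limited support, we will measure it locally.

Both clones, parental cells and unrescued knockouts will receive several doses under identical conditions, including any spinoculation. Acquisition will target about 100 positive events or more per test sample. Fusion images will not inform dosing.

After subtracting knockout background, we will convert each positive fraction f to relative efficiency, r = −ln(1 − f)/MOI, where MOI is nominal units per cell. Predictions from f = 1 − exp(−r × MOI) will be restricted to the tested range.

Sorter input will equal 150,000/(f × recovery), which is 300 million cells at 0.1% positivity and 50% recovery. If this exceeds capacity, both arms will switch to VSV-G. Any population expanded from rare positives will have its receptor expression rechecked.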